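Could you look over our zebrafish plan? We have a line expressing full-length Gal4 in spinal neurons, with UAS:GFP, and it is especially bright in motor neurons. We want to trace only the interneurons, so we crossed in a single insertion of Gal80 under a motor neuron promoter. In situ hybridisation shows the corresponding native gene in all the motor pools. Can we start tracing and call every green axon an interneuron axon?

Check the motor neurons first. Gal80 represses by binding Gal4, so your brightest cells may escape even though they express the native gene. Image larvae with your exact transgene dosage beside siblings lacking Gal80, at the age you will trace. Identify motor neurons with an independent marker, and look for GFP in both their somata and their axons leaving the cord. If they remain labelled, try a second Gal80 copy and image again. Assign axons according to the pattern you observe, because the in situ cannot tell you whether Gal80 is sufficient.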